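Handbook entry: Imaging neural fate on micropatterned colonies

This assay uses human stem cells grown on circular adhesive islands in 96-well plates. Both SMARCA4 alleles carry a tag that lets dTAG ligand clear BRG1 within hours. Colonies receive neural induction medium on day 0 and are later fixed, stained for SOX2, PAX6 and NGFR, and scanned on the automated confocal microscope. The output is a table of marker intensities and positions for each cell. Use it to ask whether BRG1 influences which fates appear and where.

1. **Add ligand 24 hours before induction.** Dose in pluripotency medium, alongside matched vehicle wells. This step matters most. Supplying ligand with the induction medium can give normal fates even though BRG1 is absent for nearly the whole run. Leftover protein may act in the first hours, or its effects on chromatin may outlast it.

2. **Fix a companion plate on day 0.** Stain for BRG1, OCT4 and NANOG. This establishes whether the colonies are depleted and still pluripotent when the signal arrives.

3. **Induce, and replace ligand daily until fixation.** These wells are the reference for every shorter exposure.

4. **Give one block of wells later starts.** Begin on days 0, 1, 2 and 3, and dose to the end. With the finish fixed, a weaker effect shows that depletion began too late.

5. **Give another block early stops.** Begin on day −1 and wash out on days 0, 1, 2 and 3. This shows how long depletion is needed, and the earliest washout tests pretreatment alone. Stain for returning BRG1, because some ligands wash out poorly.

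6. **Classify each cell using all three markers.** Crest cells are a minority with NGFR but neither SOX2 nor PAX6. Their neighbors may keep or gain PAX6, so a colony average can conceal them.

7. **Adopt the shortest schedule that reproduces the reference.** Decide separately for each readout, since dorsal transcripts can respond to less exposure than crest formation needs.

8. **Treat untagged colonies too.** They reveal ligand effects unrelated to BRG1.

On a crowded plate, reduce the timing arms to vehicle, continuous treatment, day 0 start, and washouts on days 0 and 3. The suggested days rest on one line in ordinary monolayer culture with a different degrader, and shorter leads are untested. Run both blocks in full when setting up a new line or colony format.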